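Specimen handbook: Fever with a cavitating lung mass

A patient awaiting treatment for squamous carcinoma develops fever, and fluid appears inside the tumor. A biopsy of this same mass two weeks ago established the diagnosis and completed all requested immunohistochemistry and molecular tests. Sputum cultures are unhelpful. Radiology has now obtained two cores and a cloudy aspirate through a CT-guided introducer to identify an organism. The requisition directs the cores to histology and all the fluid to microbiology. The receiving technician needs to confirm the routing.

Cores sample narrow tracks through a lesion, while suction through the introducer collects loose cells and fluid around its tip. When cancer is still in question, that fluid may hold tumor the cores missed, so part belongs in formalin for a cell block. This mass already has a diagnosis and a complete tumor workup. There is no missed cancer to recover, so follow the requisition.

1. Fix the cores in 10% formalin and request organism stains, because histology can reveal infections that fail to grow.
2. Send the whole aspirate to microbiology, sterile and unfixed, because identifying the organism is the remaining task and formalin prevents culture.
3. Request bacterial cultures, including anaerobes, along with fungal and mycobacterial cultures, because any of these organisms can infect a cavity. Use bottles only if the laboratory accepts them.
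4. Have a portion reserved for tuberculosis PCR if tuberculosis is plausible, because PCR and culture can each detect cases the other misses.
5. Advise clinical review if everything is negative, because these tests together still miss some infections.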